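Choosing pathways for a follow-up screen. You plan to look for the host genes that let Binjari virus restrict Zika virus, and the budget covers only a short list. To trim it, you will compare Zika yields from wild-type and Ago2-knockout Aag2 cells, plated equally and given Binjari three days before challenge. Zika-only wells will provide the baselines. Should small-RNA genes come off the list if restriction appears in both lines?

The knockout will have carried an acute Binjari infection for three days, without functioning RNA interference, before Zika arrives. By around day four, such cultures have less than half the viability of uninfected ones, and a second flavivirus barely grows in them. The injury is a likely contributor, and competition for cell resources could be another. Either could conceal the disappearance of the normal mechanism, leading you to discard the genes you wanted to find. Equal plating and matching Zika-only yields describe the cells without Binjari, so they offer no reassurance.

Work through these steps before cutting the list.

1. Obtain stocks cleared of resident viruses, since most Aag2 cultures already harbour an insect-specific flavivirus.

2. Give each line Binjari alone at a multiplicity of infection of 1. Prepare triplicate infected and uninfected wells for both the challenge day and the harvest day.

3. On each day, examine the cells and run an MTT assay. Subtract the blank, then divide the infected signal by the uninfected signal for the same line. Do not rely on appearance, because wild-type cells look normal while losing about a quarter of their viability.

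4. Treat the comparison as confounded if the knockout drops clearly further, or if both lines are badly harmed. This identifies an unfair comparison without explaining the low Zika yield.

5. If the lines stay comparably healthy, also test viability in wells given both viruses, and compare intracellular Binjari loads. Accept the density-matched comparison when health holds through harvest and the loads are similar.

6. Otherwise, measure restriction in the wild type, expecting it to be weaker or occasionally absent. Do not count on a persistently infected knockout as a substitute. It may be too damaged to establish, and persistence also lowers Binjari levels.

Unless the comparison passes these checks, record Ago2's role as unresolved and keep the small-RNA genes on the list.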